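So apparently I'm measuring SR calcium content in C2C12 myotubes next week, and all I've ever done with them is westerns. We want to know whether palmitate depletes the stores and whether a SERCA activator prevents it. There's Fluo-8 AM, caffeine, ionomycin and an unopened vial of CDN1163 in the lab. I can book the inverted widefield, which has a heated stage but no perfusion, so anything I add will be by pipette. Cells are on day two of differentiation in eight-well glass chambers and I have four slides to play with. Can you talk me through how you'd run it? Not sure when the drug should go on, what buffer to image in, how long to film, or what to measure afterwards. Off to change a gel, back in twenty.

I'd use ionomycin in calcium-free buffer as your main readout. Caffeine is more SR-specific, but C2C12 responses are often patchy.

Around day five or six, treat for 16 to 18 hours with BSA or 0.25 to 0.5 mM BSA-conjugated palmitate, each with DMSO or 10 µM CDN1163 added simultaneously. That gives duplicate wells per slide. Use one slide as a pilot, lowering palmitate if myotubes detach.

Load 4 µM Fluo-8 AM for 30 minutes at 37°C in HBSS with calcium, magnesium and 20 mM HEPES, then wash and rest for 20 minutes. Keep the drug present throughout.

One well at a time, rinse into 200 µL of calcium-free buffer with 0.5 mM EGTA and wait exactly one minute, since stores gradually drain. Film with FITC settings at two frames per second and fixed exposure. After 30 seconds, gently add 200 µL of warm 10 µM ionomycin in the same buffer and film for four minutes. On the pilot, also try buffer alone to check for pipetting artefacts, and 20 mM final caffeine, switching to it if most myotubes respond.

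Outline about ten myotubes per well in Fiji, subtract background, and measure peak ΔF/F0, half-decay time and area under the curve, averaging by well. CDN1163 can slow calcium clearance during caffeine responses in HL-1 cardiac cells. That may not apply to myotubes, but if decay is much slower than with DMSO, rely more on the peak, since slow clearance inflates the area. Compare raw baselines too, because a higher F0 can mimic depletion. These slides represent one differentiation, so plan two more before publishing.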